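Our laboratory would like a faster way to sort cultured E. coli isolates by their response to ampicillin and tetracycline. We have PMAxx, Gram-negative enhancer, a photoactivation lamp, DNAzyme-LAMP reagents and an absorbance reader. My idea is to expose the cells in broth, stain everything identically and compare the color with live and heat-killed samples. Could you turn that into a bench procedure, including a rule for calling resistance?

Make one change before anything else: stain with PMAxx alone after ampicillin, and with PMAxx plus enhancer after tetracycline. Identical staining fails whichever recipe you pick. Enhancer pushes ampicillin-exposed resistant cells down to the heat-killed level, while its absence leaves tetracycline-exposed susceptible cells looking resistant. Your proposed controls would look normal in both cases.

1. Put a known resistant and a known susceptible strain through each drug exposure in every run. Keep your live and heat-killed samples, and add replicate no-template reactions.
2. Bring the cultures to approximately 10^7 CFU/mL.
3. Mix one volume of cells with one volume of 32 µg/mL ampicillin or 16 µg/mL tetracycline, giving final concentrations of 16 and 8 µg/mL respectively. Leave them at 37°C for 30 minutes.
4. Add PMAxx to a final 25 µM. Add enhancer to 1× in the tetracycline set only.
5. Cover the tubes for 10 minutes, then place them on ice under the lamp for 10 minutes.
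6. Extract the DNA, perform DNAzyme-LAMP and measure absorbance at 655 nm.
7. Calculate signal-to-noise as (sample − blank)/(no-template control − blank). Set the cutoff at the mean of the no-template ratios plus two standard deviations.
8. Check that live and exposed resistant controls exceed the cutoff, and that heat-killed and exposed susceptible controls do not. Any failure means an indeterminate result, a repeat and confirmation by broth microdilution.
9. In a passing run, call exposed isolates above the cutoff resistant and the rest susceptible.

The enhancer effects are established for one resistant and one susceptible strain and may depend on the isolate. Across a collection, expect around one call in eight to conflict with earlier microdilution results, sometimes by missing resistance. Some conflicts could reflect changes in the isolates or errors in the reference results. Adopt the two staining recipes, and mark every reported call as presumptive.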